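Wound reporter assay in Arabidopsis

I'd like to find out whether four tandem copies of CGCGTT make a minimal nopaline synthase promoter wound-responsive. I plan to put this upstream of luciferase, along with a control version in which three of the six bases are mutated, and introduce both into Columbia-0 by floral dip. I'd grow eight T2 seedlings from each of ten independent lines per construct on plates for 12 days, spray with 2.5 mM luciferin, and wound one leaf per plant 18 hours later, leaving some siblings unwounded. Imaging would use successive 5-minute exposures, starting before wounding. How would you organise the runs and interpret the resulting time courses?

The signal begins with a randomly inserted transgene, whose neighbours may enhance or silence it. This could change brightness greatly in one line, but mimicking a motif effect would require wound-responsive insertions to fall repeatedly in one construct's ten lines and rarely in the other's. That is unlikely, particularly when each plant is compared with its own baseline.

The transgene then segregates. About a quarter of T2 seedlings from a single-locus line will lack it, diluting averages without creating induction. Carriers can be identified by marker or by genotyping afterwards.

Finally, transcript becomes enzyme, which needs luciferin to produce light. The 18-hour wait lets substrate spread and the signal from accumulated enzyme subside. Wounding could admit extra luciferin or cause faint light emission itself, but the mutant construct and non-carriers undergo the same injury and would expose those effects.

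The design can therefore answer the question. Each run should mix both constructs, with wounded and unwounded siblings in balanced positions, at the same time of day. Record three or four baseline frames, wound consistently, and image for roughly four to six hours. Measure the wounded leaf separately from the remaining rosette, subtract background, and compare peak or integrated rises against unwounded siblings, using lines as replicates. A rise over tens of minutes across most intact-motif lines, weak or absent in mutant lines, shows that the repeat confers sequence-dependent wound responsiveness. Equal rises suggest the shared promoter or a substrate effect, while one exceptional line suggests its insertion site.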